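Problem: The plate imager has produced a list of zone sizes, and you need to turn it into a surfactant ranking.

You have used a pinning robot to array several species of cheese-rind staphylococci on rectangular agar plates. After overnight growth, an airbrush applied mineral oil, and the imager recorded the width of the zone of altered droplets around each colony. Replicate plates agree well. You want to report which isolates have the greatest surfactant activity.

Explanation: Sorting the list may put the wrong isolate first. Zone width depends partly on how far a surfactant travels, and different staphylococci make different phenol-soluble modulins. Poorly soluble ones appear to stay near the colony, so a narrow zone can surround the most active material. Better imaging and more replicates cannot remove this bias.

Remedy: Test every isolate with a second assay that requires no movement across agar.

1. Spot 5 µL of each culture on two sets of 1.5% tryptic soy agar plates, using at least three independent cultures. Incubate the sets together.
2. Mist one set, image it immediately, and measure from colony edge to zone edge.
3. Scrape each unsprayed colony into 500 µL of sterile water and vortex for 10 seconds.
4. Put 20 µL on flat Parafilm, photograph it after one minute, and measure its diameter. Wider drops mean greater activity. Run water and 1% SDS alongside.

The remaining steps are sensible but have not been validated.

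5. If colony sizes vary, match the suspensions by optical density before placing drops. Include a nonproducer extract to reveal spreading caused by cells or medium.
6. Calculate relative spreading as (sample − water) / (SDS − water). Separate extracts that plateau by making twofold dilutions.
7. Rank by each assay, counting differences within replicate error as ties, and plot spreading against zone width.
8. If the orders agree, report one ranking. Otherwise, retest the discordant isolates and give both values without averaging.

Drops describe activity recoverable from the colony, while zones describe reach. Mark an isolate inactive only if both are negative. Neither gives peptide concentration, and water may leave very hydrophobic peptides behind. The solubility explanation is unconfirmed and the frequency of misranking is unknown, so use your plot to judge how much your collection is affected.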